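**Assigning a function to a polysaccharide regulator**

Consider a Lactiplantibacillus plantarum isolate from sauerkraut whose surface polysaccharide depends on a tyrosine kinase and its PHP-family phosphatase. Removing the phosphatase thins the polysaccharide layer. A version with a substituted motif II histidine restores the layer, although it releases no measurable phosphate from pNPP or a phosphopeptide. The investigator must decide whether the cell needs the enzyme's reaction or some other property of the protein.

Rescue points to a noncatalytic function only when the mutant is inactive on its native substrate. Losing a metal-binding histidine can eliminate detectable activity on small substrates while leaving endpoint dephosphorylation of the kinase apparently normal. This behavior is sparsely documented and does not imply normal kinetics, but it must be excluded directly.

Prepare several mutants, giving priority to an alanine replacement of the motif III catalytic arginine. Combine 5 µg of each with 5 µg of autophosphorylated kinase in 50 µl containing 1 mM manganese chloride at pH 8. Run wild-type, EDTA, and enzyme-free reactions in parallel. After two hours at 37°C, immunoblot for phosphotyrosine and total kinase. Express their ratio relative to the enzyme-free ratio. A mutant qualifies only if this value remains near one under conditions where wild type works.

Repeat complementation with a qualifying mutant, confirming its folding and abundance. A persistently thin layer indicates that catalysis is probably necessary. A restored layer, with the kinase still hyperphosphorylated, supports a noncatalytic function.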